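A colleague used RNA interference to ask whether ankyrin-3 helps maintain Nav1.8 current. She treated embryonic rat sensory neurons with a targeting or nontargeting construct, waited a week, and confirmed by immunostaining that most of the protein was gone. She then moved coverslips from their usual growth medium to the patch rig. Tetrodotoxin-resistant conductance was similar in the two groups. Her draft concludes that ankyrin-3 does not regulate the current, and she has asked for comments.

The conclusion goes beyond the experiment, because only resting neurons were examined. Removing ankyrin-3, like displacing the channel with a peptide, lowers sodium conductance in sensitized cells while leaving resting conductance about the same. The likely reason is that protein kinase A drives additional channels to the membrane, and ankyrin keeps them from being internalized. Patching more resting cells is unlikely to change her answer. She should repeat the work as follows.

1. Prepare targeting and nontargeting coverslips from the same cultures, and let knockdown develop fully. Assign most to stimulation, keeping smaller unstimulated groups for both constructs.
2. Confirm protein loss and check that stimulated cells remain healthy.
3. Immediately before recording, expose each stimulated coverslip to 250 µM 8-Br-cAMP for 30 minutes at 37°C. This is the essential change. Stagger the coverslips and use short, equal recording periods, as the response may wear off.
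4. Alternate constructs within each day. Select neurons under 30 µm and use sodium-isolating solutions containing 500 nM tetrodotoxin.
5. From −70 mV, apply 100 ms steps from −60 to +60 mV in 10 mV increments, with 60–80% series resistance compensation.
6. Compute Gmax = Imax/(Vtest − Vrev), where Imax is peak current density, Vtest is the voltage producing it, and Vrev is the sodium reversal potential.
7. Establish that stimulation increased conductance in nontargeting controls. The resistant component may rise only modestly, so a pilot measuring total sodium conductance is easier to read.
8. Compare the stimulated groups using a culture-adjusted confidence interval. About 16 × (SD/difference)² cells per group gives 80% power for that single comparison.

A reduction confined to stimulated cells would support a role during sensitization. A negative finding is informative only if stimulation worked and the interval excludes a minimum effect chosen beforehand. This pattern rests on little evidence, so her resting groups provide a useful check. For now, the draft can say only that no effect was detected at rest.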